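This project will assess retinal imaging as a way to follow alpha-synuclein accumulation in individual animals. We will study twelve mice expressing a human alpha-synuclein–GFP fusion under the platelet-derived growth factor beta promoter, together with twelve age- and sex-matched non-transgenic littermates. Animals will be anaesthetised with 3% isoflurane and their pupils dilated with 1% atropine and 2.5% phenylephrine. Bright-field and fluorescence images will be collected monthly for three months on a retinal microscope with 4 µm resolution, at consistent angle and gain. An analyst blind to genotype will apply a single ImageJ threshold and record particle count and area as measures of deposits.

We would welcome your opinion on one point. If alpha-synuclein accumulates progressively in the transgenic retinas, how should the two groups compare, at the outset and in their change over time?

Let's start with what makes a bright particle. In the transgenic mice, the fusion protein fluoresces wherever it is expressed, and local concentrations cross our threshold. The littermates have no GFP, so they give us only autofluorescence and noise. Because this promoter drives neuronal expression well before adult imaging begins, we should not expect the groups to start level.

Could autofluorescence imitate accumulation? It does rise with age, but it should do so similarly in matched littermates, and over three months the rise should be small beside concentrated GFP. The control slope tells us how much to allow for.

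Next we have the optics. Anaesthetised mice can develop corneal drying and temporary lens clouding, which would push dim particles below a fixed threshold. To erase a real trend, that would need to worsen systematically from month to month. With warm animals, lubricated eyes and prompt imaging, it should mostly add scatter, and the bright-field images let us spot poor sessions.

Then we ask what a particle represents. At 4 µm resolution, we cannot reliably distinguish an inclusion from a small cell or terminal filled with soluble fusion protein, and neighbouring spots may merge as they grow. Merging would flatten the count only once the field became crowded, and total area should still rise. Calling the spots aggregates would need terminal histology, but following accumulation of the tagged protein does not.

So, if accumulation is progressive, we expect the transgenic mice to show greater particle count and area at the first session, followed by increases within individual animals, while the littermates stay low and nearly flat. The gap should widen, perhaps modestly over this short interval. The baseline difference largely reflects the presence of the GFP transgene, and the difference in slopes is our evidence of progression.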